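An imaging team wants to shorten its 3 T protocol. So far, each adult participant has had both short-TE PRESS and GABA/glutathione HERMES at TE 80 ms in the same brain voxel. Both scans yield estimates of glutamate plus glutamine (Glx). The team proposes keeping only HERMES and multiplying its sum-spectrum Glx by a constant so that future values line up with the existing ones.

**1. Is the sum the best HERMES source of Glx?**

Usually it is not. Although it adds all transients with no subtraction, its between-subject coefficient of variation (SD/mean) in adults tends to exceed that of the GABA difference spectrum. It can also vary with linewidth. Extra spread among the same people points to measurement noise.

**2. What would the constant achieve?**

It would only align the averages. Someone who ranks high on PRESS may rank low on either HERMES estimate, and would stay there after multiplication. Expect intraclass correlations mostly below 0.5.

**3. How should the team decide whether to drop PRESS?**

Published findings conflict, and software can change the bias, so the team should test its own pairs by region and scanner. For each HERMES estimate, it should compute the coefficient of variation, a consistency intraclass correlation with PRESS and a linewidth-adjusted Spearman correlation. It should then regress the paired percentage difference on the pair mean, where a slope suggests proportional bias. Without consistency above roughly 0.75, PRESS stays.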